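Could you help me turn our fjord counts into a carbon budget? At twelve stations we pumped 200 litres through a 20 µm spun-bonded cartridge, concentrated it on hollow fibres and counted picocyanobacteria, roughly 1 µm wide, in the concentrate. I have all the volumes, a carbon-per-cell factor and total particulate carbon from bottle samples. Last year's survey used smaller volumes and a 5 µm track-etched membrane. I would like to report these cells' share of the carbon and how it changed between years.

Measure each rig's recovery before converting anything. Fibrous cartridges trap cells far below their rating, and a 20 µm one may deliver only half to two thirds of yours. That would understate their carbon and could create an apparent decline.

1. Split a diluted culture between both complete rigs, in replicate and at survey flow. Count the feed and concentrate by flow cytometry.
2. Calculate R = (concentrate cells/mL × concentrate volume) / (feed cells/mL × feed volume). Cartridge R divided by membrane R isolates the effect of switching filters.
3. Repeat with fjord water at each survey's volume, because loading can change retention.
4. Estimate carbon per litre as recovered cells × carbon per cell / (litres pumped × R), using each rig's fjord-water R. Divide by total particulate carbon per litre for the share. If R varies widely, report a range and withhold any claim of a trend.

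For the next survey, try 35 µm pleated polypropylene, which can roughly equal the membrane. Pleats at 20 µm are unlikely to be enough. Few products have been checked, so adopt it only if your ratio in step 2 is close to one.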